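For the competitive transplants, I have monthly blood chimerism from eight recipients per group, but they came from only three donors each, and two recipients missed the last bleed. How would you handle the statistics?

I would use a linear mixed model with donor as the biological replicate, assuming each recipient received cells from a single donor. Your effective sample size is then closer to three per group than eight, because recipients sharing a donor are not independent.

Logit-transform the chimerism fractions, replacing any zeros with half the detection limit. Fit group, categorical month and their interaction as fixed effects, with random intercepts for donor and recipient. In R with lmerTest, that is y ~ group * month + (1 | donor) + (1 | recipient), using unique IDs and Kenward-Roger degrees of freedom. Choose one primary comparison, usually at 16 weeks or later, and report its confidence interval.

Keep the two recipients with missing bleeds, since the model uses their earlier values without imputation. If they died or were culled with failing grafts, repeat the analysis with low values substituted to see whether the conclusion holds.

As a cross-check, or if the fit is singular, average recipients within each donor and run a t test on the donor means. Avoid Mann-Whitney, which cannot reach a two-sided p below 0.1 with three per group. Plot recipients colored by donor, and if the result is borderline, add donors rather than recipients. If the donors were pooled before injection, your statistics describe only those pools, and you need independent repeats.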